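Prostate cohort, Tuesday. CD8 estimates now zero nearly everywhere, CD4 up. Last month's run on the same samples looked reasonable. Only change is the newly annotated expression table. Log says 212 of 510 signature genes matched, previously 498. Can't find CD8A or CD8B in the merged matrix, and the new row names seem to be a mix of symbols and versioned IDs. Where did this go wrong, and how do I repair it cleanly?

The reannotation almost certainly broke the gene matching. Rows now labeled with versioned IDs no longer match your signature's symbols, so the merge dropped them. Without CD8A and CD8B, the fit assigns the shared T cell signal to CD4. Discard Tuesday's estimates.

To confirm, look up the Ensembl IDs for CD8A and CD8B and search the new table before merging. If they are there, it is a naming problem. If absent, they were lost during annotation, probably in a join that failed on version suffixes.

Rebuild from the table with the original gene IDs. Strip version suffixes from Ensembl IDs only, since some symbols contain dots, and map using the annotation release used for quantification. Ideally, convert the signature to the same stable IDs and keep symbols only for display. Check unmapped and duplicate entries explicitly, summing rows on the linear scale only when they represent the same gene.

Rerun, expecting about 498 matches and estimates close to last month's. If matches recover but estimates still differ, compare the tables for changed units or log transformation. Last month's table remains your fallback meanwhile.

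Finally, make the script stop if fewer than about 95% of signature genes match, or if CD8A or CD8B is missing.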